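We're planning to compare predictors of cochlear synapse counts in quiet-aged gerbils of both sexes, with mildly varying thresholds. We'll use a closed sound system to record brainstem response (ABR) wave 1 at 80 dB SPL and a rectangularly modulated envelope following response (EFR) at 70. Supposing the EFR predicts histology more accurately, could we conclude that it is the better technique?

Best answer: You would be generalizing about a whole technique from its behavior under one powerful stimulus. Powerful stimuli help swamp differences in sensitivity, but the response may then say less about how much of the local machinery survives.

In your ABR, the tone may spread excitation well beyond the counted region, and lost fibers may be more evident with quieter sounds. Those explanations are tentative, but either would make the EFR's lead look larger than it need be. You could conclude only that this EFR beats an 80 dB ABR.

In mice with broad synapse loss, the gap essentially closes when wave 1 is measured at 60 dB SPL, which predicts better than 80 or growth slopes even when thresholds differ. That evidence comes from one strain, so for gerbils it is a suspicion to test.

Record at 60, 70 and 80, adding averages for weak responses, and model each level separately. Select the level using training animals only, then compare it with the EFR on held-out animals. If level explains the advantage, the EFR's lead should shrink or vanish.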